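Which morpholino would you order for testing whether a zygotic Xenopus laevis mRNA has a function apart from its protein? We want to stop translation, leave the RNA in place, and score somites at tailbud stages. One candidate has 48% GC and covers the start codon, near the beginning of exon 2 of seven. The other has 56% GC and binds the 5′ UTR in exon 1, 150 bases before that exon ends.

Your argument requires a tool that acts at just one step, yet its binding site also exists at an earlier one. Anything that occupies a precursor while it is being cut and joined may change which pieces are kept, probably by hiding the signals that mark them.

Your first candidate sits on a piece that can be left out, since exon 1 could be joined straight to exon 3. You would then lose part of the RNA along with the protein. If that part has a function of its own, you would blame the somite defects on the protein and dismiss the very activity you were seeking.

I would order the second. A morpholino within an internal exon can cause that exon to be skipped even when it covers the start codon. Sliding it back onto the junction is no cure, because about 12 paired bases there can be enough for intron retention.

The exon 1 target avoids both positions, but you still need to show that the RNA is intact. At your scoring dose, run RT-PCR from exon 1 to exon 3 on DNase-treated RNA, adding an intronic primer for any long intron. Include control-injected siblings and a reaction without reverse transcriptase. Sequence any shorter or longer product, and check against a reference transcript that the normal product has not fallen.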